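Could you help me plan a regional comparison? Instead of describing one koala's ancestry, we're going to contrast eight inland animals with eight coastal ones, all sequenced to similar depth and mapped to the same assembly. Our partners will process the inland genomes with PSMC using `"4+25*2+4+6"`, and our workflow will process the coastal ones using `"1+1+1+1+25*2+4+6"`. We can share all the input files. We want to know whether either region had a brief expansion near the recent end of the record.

Pool the input files first, because your present design could produce a regional difference from the settings alone. Your workflow splits the first time interval, whereas your partners' leaves it whole. Moving everyone to your setting would not settle matters, since splitting rids some koala genomes of a narrow recent spike while producing one in others.

Process all sixteen under both of those patterns and under `"2+2+25*2+4+6"`, with everything else matched. Make one panel per koala containing its three curves.

A one-interval peak that depends on the pattern should not count as an expansion. If one shows up every time, examine that genome's data quality and withhold judgment on the period until a different method supports it. Use the default for animals whose curves coincide without spikes. For those whose curves disagree, picking the least spiked is practical, although it has no demonstrated advantage in accuracy over one shared setting. Publish your rule, the choices and all the panels.

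Then compare inland with coastal animals under the same pattern, and report a regional contrast only if it appears there too.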